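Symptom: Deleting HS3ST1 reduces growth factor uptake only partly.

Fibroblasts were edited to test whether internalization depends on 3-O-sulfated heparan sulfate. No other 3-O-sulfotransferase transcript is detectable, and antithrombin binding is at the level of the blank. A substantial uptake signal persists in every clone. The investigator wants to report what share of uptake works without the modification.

Possible cause: The clones may still make 3-O-sulfated motifs that antithrombin cannot recognize, even with negative qPCR. These can make up most of the original amount. The supporting evidence is narrow, so test your own clones before assigning the remaining uptake to an independent route.

Action:

1. Digest roughly four million parental or edited cells per sample with protease. Spike in a carbon-13 recovery standard, isolate heparan sulfate by anion exchange, and desalt.
2. Add several carbon-13-labeled 3-O-sulfated oligosaccharide standards, cleave with heparin lyases I and II, and then add labeled disaccharides.
3. Tag with 2-aminoacridone and run LC-MS/MS. Include tetrasaccharides, where many 3-O-sulfates end up.
4. Calculate amount = (native area / standard area) × standard added. Compare each species and the total, checking recovery and N-, 2-O- and 6-O-sulfation.

Interpretation: If active HS3ST1 restores uptake and a catalytically inactive version does not, its products contribute. Describe the remainder as HS3ST1-independent. It may still rely on surviving 3-O-sulfated structures, including ones your standards do not cover.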